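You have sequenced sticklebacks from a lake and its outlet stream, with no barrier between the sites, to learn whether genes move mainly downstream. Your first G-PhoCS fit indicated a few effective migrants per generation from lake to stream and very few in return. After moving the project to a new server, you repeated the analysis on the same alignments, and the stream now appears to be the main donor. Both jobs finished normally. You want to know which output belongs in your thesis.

**Likely cause:** Neither output establishes direction. Once Nm passes roughly 1, G-PhoCS runs can disagree about how much migration occurred and which way. The fish are probably so thoroughly mixed that competing histories fit similarly well. Choosing the narrower interval or averaging the outputs only hides this.

**What to do:** Confirm that the settings matched, then bring the total to at least three differently seeded runs. For each, compute Nm(lake to stream) = M(lake to stream) × θ(stream) / 4 from the mutation-scaled parameters, and likewise for the reverse. A high value in either direction puts both in doubt. Present all runs and look for corroboration, such as FST close to zero.

**How to check your design:** Evidence for the cutoff is limited. Simulate your population sizes, split time and sampling with unidirectional and symmetric migration, spanning Nm from 0.01 to 10. Refit repeatedly with unchanged settings to see where direction is lost or invented.

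**What to report:** Since your runs conflict, state that lake and stream exchange genes at a high rate whose precise size and direction remain undetermined.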